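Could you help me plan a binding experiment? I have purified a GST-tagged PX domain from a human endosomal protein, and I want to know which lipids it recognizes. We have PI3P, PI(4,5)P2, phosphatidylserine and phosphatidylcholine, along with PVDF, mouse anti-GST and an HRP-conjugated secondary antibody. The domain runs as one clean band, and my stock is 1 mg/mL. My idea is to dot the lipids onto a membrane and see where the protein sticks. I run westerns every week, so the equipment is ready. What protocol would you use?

Most people would block the membrane for an hour, as for a western, and then add the protein. With spotted lipids, that order can weaken or erase real binding. The likely, though unproven, reason is that bulky blocking proteins cover the small head groups before your domain arrives. **Add the blocker and your protein together**, so that the domain can compete for lipid while the large excess of blocker coats the membrane.

1. Dissolve each lipid in 65:35:8 chloroform:methanol:water at 10, 1, 0.1 and 0.01 mg/mL. Spot 1 µL of each onto PVDF, and include a spot of solvent alone.
2. Let the membrane dry for 30–60 minutes.
3. Make fresh 3% BSA in PBS with 0.1% Tween 20 (PBST), since stale buffer can spoil the assay. Mix 20 µL of your stock into 10 mL to give 2 µg/mL.
4. Put the dry, unblocked membrane straight into this mixture. Rock it for 1.5 hours at room temperature or overnight at 4°C.
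5. Wash it four times in PBST, for 10 minutes each time.
6. Apply anti-GST and then the secondary, each for one hour at room temperature in blocking buffer, repeating the washes after each.
7. Image by chemiluminescence without saturating the spots.

Phosphatidylcholine is your likely nonbinder. Also run GST alone and a known lipid–protein pair. If the signal is faint, raise the lipid concentration, because larger drops mostly spread and extra protein invites background.

The evidence on blocking order is limited to a few binding pairs, so I cannot predict how much you will gain. You can check by running duplicate strips in both orders, with equal time in protein, and imaging them in one exposure. Either order can give false positives, so confirm any new partner by liposome sedimentation or microscale thermophoresis.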